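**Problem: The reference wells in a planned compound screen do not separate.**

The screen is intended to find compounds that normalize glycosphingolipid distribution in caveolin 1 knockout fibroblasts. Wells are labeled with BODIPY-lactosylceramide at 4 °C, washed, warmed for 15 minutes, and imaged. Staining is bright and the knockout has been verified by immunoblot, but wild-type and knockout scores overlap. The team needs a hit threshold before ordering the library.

Switch to continuous loading with 5 µM albumin-complexed probe for 3 hours at 37 °C, then wash and chase for 1 hour at 37 °C without it. Include 20 nM LysoTracker Deep Red for the last part of the chase and read the plate live.

**Likely cause:** Brief labeling leaves no defect for a compound to correct. Traffic through caveolae is slow and minor, and its loss becomes visible after prolonged oversupply. Imaging more cells will not create a difference, and extending only the chase adds no lipid.

**Scoring:** After background subtraction, divide LysoTracker-masked BODIPY intensity by total cellular BODIPY intensity. Loaded knockouts should score higher. Set the threshold from loaded reference wells, and keep cold-bound and 15-minute wells as checks that should remain equal. Inspect hits for loss of LysoTracker staining, which can imitate rescue.

**Before ordering:** The effect has been inconsistent between labs and is poorly quantified, so confirm separation on your own plates with independent clones. The minimum effective exposure is unknown, so validate any shorter schedule before adopting it.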